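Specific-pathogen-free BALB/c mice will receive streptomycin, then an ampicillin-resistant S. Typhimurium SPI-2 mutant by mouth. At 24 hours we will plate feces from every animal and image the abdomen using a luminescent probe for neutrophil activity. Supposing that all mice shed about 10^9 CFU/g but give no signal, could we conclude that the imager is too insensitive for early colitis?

Failed dosing would be the usual suspect, but those counts would exclude it. The weakness is a positive control defined by an organism's presence, when the instrument detects a response. The two can come apart, depending on which residents survive the preparation.

In other mouse backgrounds, streptomycin can leave SPI-2 mutants plentiful and the day-one gut almost uninflamed, even though SPI-1 works. The trigger is unexplained, and BALB/c mice need checking, but you could reject an imager that correctly reported nothing. Ampicillin raises lipocalin-2 about a hundredfold over streptomycin in those backgrounds, so pilot it here.

1. Verify the strain's existing ampicillin resistance.
2. Gavage 20 mg ampicillin sodium salt in 50 µL sterile water.
3. After 24 hours, collect baseline feces and give 5 × 10^7 CFU.
4. Image a day later, and judge sensitivity only in mice whose lipocalin-2 has risen well past 200 ng/g and whose histology confirms colitis.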